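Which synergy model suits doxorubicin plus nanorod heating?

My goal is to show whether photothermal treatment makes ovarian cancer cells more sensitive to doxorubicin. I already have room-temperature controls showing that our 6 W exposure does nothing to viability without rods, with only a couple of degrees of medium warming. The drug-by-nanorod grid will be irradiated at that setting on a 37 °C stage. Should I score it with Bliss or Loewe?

**Accepted answer:** Either could mislead you, because 6 W will probably cause killing that you would attribute to the rods. Cells at 37 °C may withstand just a fifth to a third of their room-temperature power, even when thermal dose calculated from the medium looks trivial. That ratio is only loosely established, so test rod-free wells on your heated stage at 0, 0.6, 1.2, 1.8 and 2.4 W. Pick a power below any decline, keeping next-day viability at 90% or better. Then run your grid with fresh light-only controls and choose a model.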